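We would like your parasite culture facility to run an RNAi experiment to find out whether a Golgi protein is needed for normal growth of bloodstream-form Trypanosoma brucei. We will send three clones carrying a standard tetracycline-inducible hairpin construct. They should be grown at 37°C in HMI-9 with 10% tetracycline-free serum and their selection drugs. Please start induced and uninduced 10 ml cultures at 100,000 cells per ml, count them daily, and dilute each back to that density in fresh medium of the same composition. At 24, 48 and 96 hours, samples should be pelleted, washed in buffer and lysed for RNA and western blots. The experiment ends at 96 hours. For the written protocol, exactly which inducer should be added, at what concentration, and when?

The usual inducer is tetracycline at 1 µg/ml, a dose suited to short experiments in which dividing trypanosomes regularly receive fresh medium. The main question is whether it will remain effective here, since tetracycline decays at 37°C and doxycycline is more stable.

Daily dilution would remove most of the inducer if the replacement medium lacked it. However, the medium is to have the same composition, so induced cultures will be replenished each day.

A strong growth defect could interrupt that supply, because arrested cultures need little or no dilution. Even so, with a half-life of roughly one day and no replenishment at all, four days would leave 1,000 ÷ 16, or about 60 ng/ml. That is still enough to induce standard trypanosome constructs, so decay is unlikely to produce a false recovery.

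Washing out the inducer could matter if the cells were then kept alive for an assay, but these samples are lysed, leaving no meaningful time for the protein to return. Toxicity is also an unlikely explanation for any slowing, as bloodstream forms tolerate this dose well. Unintended induction of the controls by serum is addressed by the tetracycline-free supply.

The protocol should therefore read: "At time zero, add tetracycline hydrochloride to each induced culture to a final concentration of 1 µg/ml, using 10 µl of a 1 mg/ml stock per 10 ml. At 24, 48 and 72 hours, after counting and any sampling, dilute to 100,000 cells per ml with medium containing the selection drugs and freshly added tetracycline at 1 µg/ml. Treat uninduced cultures identically, omitting tetracycline."

This schedule is very likely to sustain induction for the full 96 hours, with the planned RNA measurements and western blots showing how much depletion each clone achieves.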